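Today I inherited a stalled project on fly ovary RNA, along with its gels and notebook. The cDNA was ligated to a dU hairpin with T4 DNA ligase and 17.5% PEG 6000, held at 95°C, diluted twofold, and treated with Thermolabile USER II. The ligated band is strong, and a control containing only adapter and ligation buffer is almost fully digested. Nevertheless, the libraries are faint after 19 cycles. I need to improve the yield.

Results like these arise when ligation succeeds but the hairpins stay shut. Free adapter cuts easily, whereas only about a tenth of product is cleaved in the spent, heated reaction.

I will move the product into clean buffer first, using a silica column for short single strands. That should lose little and allow most molecules to open. To 16 µL eluted in water, I will add 2 µL apiece of 10× CutSmart and USER II (1 U/µL), allow 15 minutes at 37°C, and repurify before PCR. I will also confirm that our dU occupies the stem, which outperforms the loop.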